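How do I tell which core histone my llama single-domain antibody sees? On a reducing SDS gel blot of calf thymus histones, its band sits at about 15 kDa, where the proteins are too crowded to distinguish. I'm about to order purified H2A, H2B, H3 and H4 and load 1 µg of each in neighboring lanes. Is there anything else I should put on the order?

Order assembled H2A–H2B dimer too. Your layout will identify an antibody that needs just one histone, but it can leave you with four empty lanes and a perfectly good reagent.

Although SDS takes complexes apart, a western band can still depend on two proteins. Chromatibody, another llama nanobody, gives a band at your size. It lights up a lane loaded with H2A–H2B and leaves single core histones blank. ELISA reproducibly shows the same dimer requirement. The blot side amounts to images without quantification, and nobody can yet say whether it goes beyond this antibody. Possibly the two histones overlap and pair up again on the membrane, but that is conjecture.

Here is how to test yours.

1. Load your 1 µg single-histone lanes, about 2 µg of dimer so that each subunit is matched, and the thymus sample as a positive control. Use your existing gel conditions.

2. If the dimer is unavailable, begin with equal moles of H2A and H2B in one tube. Whether that fully replaces assembled dimer remains to be seen.

3. Probe all lanes together. Signal from an isolated histone means that no partner is needed. If only the thymus lane reacts, try a native binding assay before spending money on modified histones or variants.

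4. If the pair is the only purified sample that reacts, set up an overlay. Blot H2A and H2B separately, block, and soak replicate strips in the soluble partner, the same histone or buffer. Wash and probe. Only the partner strips should become positive.

5. Run an ELISA with the individual histones and assembled dimer, each coated at 10 µg/ml. H3–H4 tetramers make a useful comparison.

When both the overlay and the ELISA show binding to the pair and to neither member alone, call your antibody H2A–H2B specific.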